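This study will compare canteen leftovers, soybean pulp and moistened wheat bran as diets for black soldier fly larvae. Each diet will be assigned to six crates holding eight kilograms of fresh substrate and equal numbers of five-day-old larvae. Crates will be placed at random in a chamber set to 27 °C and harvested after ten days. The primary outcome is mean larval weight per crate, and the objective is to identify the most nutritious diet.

Core temperature will be logged hourly in every crate from filling to harvest and examined before any weight difference is attributed to nutrition. Chamber settings and harvest readings are insufficient, because substrates heat themselves at different times and can diverge by upwards of 20 °C before coming back together.

Each day we will also record pH, edge temperature, larval location and sample weight. Daily percentage growth, calculated as 100 × ln(today's weight / yesterday's weight), will be plotted with temperature and pH. Survivors will be counted at harvest.

We will test the diet-by-time interaction in temperature with crate as the repeated unit. Summaries will cover peak height, timing and hours above 37, 40 and 44 °C, since no lethal core threshold is established.

If the curves remain similar, weights will be compared as usual. Otherwise, differences will be reported as effects of diet and its self-generated conditions together, without trying to adjust heat away. Its contribution would then be tested in cooled and uncooled crates of each diet, with equal ration, moisture and density and matching cooled curves.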